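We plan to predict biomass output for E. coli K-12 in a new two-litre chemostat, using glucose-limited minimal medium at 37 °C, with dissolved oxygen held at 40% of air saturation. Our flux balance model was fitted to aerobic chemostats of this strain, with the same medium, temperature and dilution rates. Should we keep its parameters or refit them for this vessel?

Keep them. Reusing a calibration does invite a question, since working rules can belong to their original setting. A guide position that suits one RNA editor, for example, can fail with another, possibly because it grips RNA less well.

Such trouble requires a change in something the rule depends on. For your model, that could be a switch to fermentation. ATP maintenance totals about 70 mmol/gDW/h in fast aerobic growth, but can be a nearly constant 20 without oxygen. Reports are mixed, so anaerobic users should check and replace it as needed.

Your cells, however, will have ample oxygen, with the strain, limitation and growth rates used for fitting. Leave both maintenance terms alone, keep oxygen uptake open, and calculate biomass at your intended dilution rates.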